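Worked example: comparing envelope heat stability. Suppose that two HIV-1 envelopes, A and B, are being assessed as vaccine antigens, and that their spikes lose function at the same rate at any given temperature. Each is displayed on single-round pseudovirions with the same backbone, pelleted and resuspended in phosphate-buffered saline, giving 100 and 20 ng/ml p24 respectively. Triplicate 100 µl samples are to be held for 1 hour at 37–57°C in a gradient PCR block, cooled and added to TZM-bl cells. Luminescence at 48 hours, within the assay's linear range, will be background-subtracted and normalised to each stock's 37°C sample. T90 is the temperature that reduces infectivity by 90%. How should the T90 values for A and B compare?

Let's imagine that we get different T90 values even though the 37°C samples and backgrounds look fine, and work backwards. Normalisation removes the fivefold difference in input, so we need a loss that both grows with temperature and differs between stocks.

Our best candidate is adsorption to the tubes. In PBS without carrier protein, the dilute stock B could lose a larger fraction to the plastic. Any loss shared with its 37°C sample cancels, leaving only the extra loss on heating. How large must that be? Inactivation rises steeply with temperature, so, as a rough estimate, even an extra twofold loss confined to B would move T90 by only about a degree. Pelleted stocks also usually carry residual medium protein that coats the plastic. We have little reason to expect a differential loss that large, although diluting A fivefold would check it.

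We might also worry that heat damages reverse transcriptase or the core, which the unheated samples cannot reveal. However, the backbone is identical, so that contribution is shared. It could obscure a difference between very stable envelopes, but it cannot create one between these two.

That leaves each virion decaying independently, with a surviving fraction that does not depend on the starting number, and we read that fraction within the linear range. We should therefore get the same T90 for A and B, within experimental error. A may give about five times the raw luminescence if infectivity per unit p24 is similar, but the normalised curves should overlap.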